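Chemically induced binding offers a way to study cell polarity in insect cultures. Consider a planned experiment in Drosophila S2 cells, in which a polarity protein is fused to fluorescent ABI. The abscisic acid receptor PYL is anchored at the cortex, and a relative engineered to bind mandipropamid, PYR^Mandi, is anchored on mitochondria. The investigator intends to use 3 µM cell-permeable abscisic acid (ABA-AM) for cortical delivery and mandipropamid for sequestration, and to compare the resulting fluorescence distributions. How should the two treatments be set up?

A receptor engineered for a new ligand may still respond to the old one. In mammalian COS-7 cells, micromolar ABA-AM weakly drives ABI onto PYR^Mandi, whereas mandipropamid does not detectably activate PYL. For insect cells this is a risk to be tested: the treatment meant for the cortex might also send protein to mitochondria, which a cortical measurement alone would miss.

The test takes six conditions. Each anchored receptor is expressed alone with fluorescent ABI and exposed to vehicle, its own ligand or the other ligand, at the experimental dose and duration. Where the other ligand matches vehicle, the result is confirmed in the polarity assay with both receptors present.

A reasonable opening dose of ABA-AM is 200 nM, which can give recruitment within minutes with little off-target binding. That figure comes from mammalian cells and is not a transferable threshold. If either ligand leaks, first try reducing it, and verify that useful recruitment remains. Retain the pair if a dose meets both requirements, and otherwise substitute the gibberellin system, with its own partner, for the abscisic acid arm.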